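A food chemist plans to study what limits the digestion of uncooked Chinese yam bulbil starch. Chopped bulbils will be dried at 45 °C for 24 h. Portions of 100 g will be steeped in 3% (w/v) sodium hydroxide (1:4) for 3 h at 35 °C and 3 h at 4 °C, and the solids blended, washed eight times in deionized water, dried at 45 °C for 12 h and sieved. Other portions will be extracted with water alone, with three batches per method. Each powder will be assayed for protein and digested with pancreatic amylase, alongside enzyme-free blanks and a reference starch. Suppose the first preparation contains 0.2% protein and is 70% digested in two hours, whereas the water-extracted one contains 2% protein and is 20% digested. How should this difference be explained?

Raw starch resists amylase largely because its chains are packed into dense, partly crystalline granules, and yam granules have smooth surfaces that give the enzyme little access. Alkali helps to purify starch by dissolving protein, but it also ionises starch hydroxyl groups. At sufficient concentration, the chains repel one another, double helices separate, and granules swell and gelatinise without heating.

Whether that matters depends on the dose. Mild extractions use roughly 0.05 to 0.3% sodium hydroxide, whereas cold gelatinisation sets in at very roughly 0.5 to 1.5%, depending on the starch. The 3% solution here is 0.75 M, and 400 mL supplies 0.3 mol of hydroxide, far more than the protein and acids in 100 g of bulbils could neutralise. Three hours at 35 °C, followed by further steeping and blending, should therefore disrupt a substantial share of the granules. Washing removes the alkali, and drying allows some chains to reassociate, but neither rebuilds the native structure.

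The rise from 20% to 70% digestion is thus most likely due mainly to partial gelatinisation during extraction. It cannot be credited to the fall in protein from 2% to 0.2%, because the same treatment changed both protein content and granule structure. Protein removal may contribute, but so little protein is unlikely to shield half of the starch. The blanks, reference starch and replicate batches support the measurement without separating these causes.

The chemist should compare the powders by polarised light microscopy and either calorimetry or X-ray diffraction, expecting fewer Maltese crosses, a smaller gelatinisation enthalpy and lower crystallinity after alkali. The role of protein can be tested by treating water-extracted starch with an amylase-free protease near neutral pH, alongside a buffer-only control. Meanwhile, 20% is the better estimate of how much native bulbil starch is digested in two hours.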